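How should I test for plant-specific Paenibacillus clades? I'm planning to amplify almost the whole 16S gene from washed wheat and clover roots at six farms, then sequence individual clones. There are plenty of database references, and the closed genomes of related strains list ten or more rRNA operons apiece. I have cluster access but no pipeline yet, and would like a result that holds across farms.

Best answer: Look at that operon count before choosing software. You'll be taking one member of a gene family at a time and using it to identify its owner. That works while the members resemble one another more than they resemble those of other owners. Otherwise, a single organism turns up in several places on the tree. Your wheat and clover libraries could then seem to contain different bacteria just because they caught different operons, or a true plant preference could be obscured.

I can't say whether your strains vary enough for that. Extract all the copies from the closed genomes and add them to an unfiltered tree. If they cluster by genome, carry on without filtering.

If they don't, borrow the procedure for the marine symbiont Endozoicomonas, where divergent 16S paralogs can put about a third of sequences outside the dominant type (your fraction may be quite different). Locate blocks that distinguish copies within a strain and recur across strains. Assign every clone and every database reference by those positions, drop the ambiguous ones, and realign one type at a time, noting how much each plant loses.

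Whichever route you take, infer maximum-likelihood, parsimony and Bayesian trees. In Endozoicomonas, around two-thirds of splits can remain in dispute after filtering. Make a strict consensus, and base your claim on retained clades that span several plants and farms.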